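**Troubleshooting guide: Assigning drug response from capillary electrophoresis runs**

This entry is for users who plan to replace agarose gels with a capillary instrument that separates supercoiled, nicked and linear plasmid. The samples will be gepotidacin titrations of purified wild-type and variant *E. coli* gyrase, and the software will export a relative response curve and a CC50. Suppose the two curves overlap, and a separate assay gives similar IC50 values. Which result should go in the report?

Go back to the peak areas and recover the actual fraction of DNA cleaved. A relative response curve scaled to its own maximum reaches the top however little DNA is cut. With gepotidacin, a resistant *E. coli* gyrase variant gives roughly eightfold less maximal cleavage with no rise in CC50 or catalytic IC50. Changing the detector does not make those midpoints any more informative.

1. Confirm that both series used equal enzyme concentrations, reached saturation and included a drug-free sample.
2. Convert the nicked peak to a percentage of input plasmid, since this drug breaks only one strand.
3. Subtract each enzyme's drug-free percentage, and list its net plateau with the two midpoints.

If the variant falls short, weak enzyme activity could be partly responsible. One control worth considering is to equalize drug-free catalytic activity and remeasure net cleavage at saturating drug. A surviving gap weighs against a poor preparation as the sole cause.

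Report a collapsed plateau as a sign of resistance, and sign off on sensitivity only when height and potency both stay near wild type.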